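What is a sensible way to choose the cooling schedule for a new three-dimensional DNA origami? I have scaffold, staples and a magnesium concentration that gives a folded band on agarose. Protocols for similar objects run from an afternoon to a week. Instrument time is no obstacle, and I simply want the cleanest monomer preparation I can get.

Folding roughly doubles a scaffold's mass, while free staples scatter little light, so scattering reveals when and at what temperature assembly happens. Often that is a narrow interval, and even elaborate objects can finish in 1–4 hours. Choosing the week gives no guarantee of quality, because finished structures appear to aggregate while kept warm.

Place your normal mixture in a temperature-controlled fluorometer with both wavelengths around 350 nm. After denaturing at 65–67 °C, lower the temperature one degree every 30 minutes. Keep the temperatures that produce large increases, and hold each long enough to plateau, typically 10–30 minutes, or about an hour for slow ones. Precede them with 15 minutes at 67 °C and follow them with immediate cooling to 4 °C.

Without an instrument, use a window established for your design. For square-lattice struts, try the same denaturation, 65 to 58 °C at 30 minutes per degree, and quick cooling, although this misses anything that folds lower.

Only a few designs support this advice, and scattering cannot identify monomers, so check a gel and image the extracted band.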